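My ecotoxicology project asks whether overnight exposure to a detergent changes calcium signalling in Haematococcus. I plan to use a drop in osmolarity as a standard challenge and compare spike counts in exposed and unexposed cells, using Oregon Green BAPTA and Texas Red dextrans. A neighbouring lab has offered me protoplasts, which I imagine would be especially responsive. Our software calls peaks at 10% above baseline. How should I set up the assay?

An alga's calcium response depends on the particular pairing of cell type and stimulus, and lacking a wall does not make it more sensitive to everything. Wall-deficient Chlamydomonas can be highly responsive to NaCl yet give no spikes on dilution, when walled cells commonly do. If your protoplasts behave similarly, your controls will be flat and you could never detect inhibition.

Begin with intact, walled cells. The wall effect rests on little evidence, has no established mechanism and may differ in Haematococcus, so compare both preparations without detergent before committing.

As a starting challenge, exchange the buffer rapidly for deionized water with 50 µM CaCl₂, and collect 3-5 frames per second. Mild dilution may fail. Divide each green/red trace by its fitted baseline and count excursions above 1.03 that last at least two frames. Chlamydomonas spikes are only around 6% with these dyes, so your default would discard most signals of that size. Check the cutoff against unstimulated Haematococcus, and start the exposures once your controls respond reliably.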